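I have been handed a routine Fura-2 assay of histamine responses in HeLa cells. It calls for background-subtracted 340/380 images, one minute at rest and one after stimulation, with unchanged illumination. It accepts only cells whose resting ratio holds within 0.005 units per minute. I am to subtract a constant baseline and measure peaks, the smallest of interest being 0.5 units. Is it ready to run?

Uneven loading is the obvious worry, but taking a ratio largely removes differences in dye amount between cells.

What makes me pause is trusting one signal to correct another over time, since any mismatch in their decline becomes a false trend. Fura-2's two signals can fade unequally, distorting weak or late responses. Where that matters, I would fit an exponential to the pre-stimulus ratio alone and extrapolate it, avoiding final frames that may hold residual calcium.

To matter, though, the drift must be appreciable beside the response. The acceptance limit projects to about 0.01 units over the whole recording, or 2% of my smallest peak. That is negligible, so I will run the assay as written, averaging each cell's resting frames and subtracting that constant from its peak.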